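Peptide–mRNA particles are meant to carry a message into cultured cells. I read that fresh ones can damage membranes more than those refrigerated for weeks, perhaps because free peptide gradually joins the particles or sticks to the tube.

In pull-downs, meanwhile, a truncated protein can decay during hours in lysate, possibly through the proteasome. It captures little partner, and its disappearance gets mistaken for an inability to bind. Either way, the endpoint reflects what happened during the wait.

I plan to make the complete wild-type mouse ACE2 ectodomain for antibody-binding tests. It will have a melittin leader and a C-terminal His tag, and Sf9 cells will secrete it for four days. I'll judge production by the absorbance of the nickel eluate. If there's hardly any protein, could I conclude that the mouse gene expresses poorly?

My eluate, like the pull-down, reports only what survived intact. Human ACE2, a zinc carboxypeptidase, is secreted normally in these cells but probably strips its own C-terminal tag. If mouse ACE2 does likewise, I'd underestimate expression and might abandon a good clone.

So I'll blot the unpurified medium with anti-His and an antibody against mouse ACE2. Two weak signals would suggest poor expression, but strong ACE2 with weak His would indicate tag loss. In that event, as I need no activity, I'll try the mouse counterpart of the pocket-blocking mutation T371W and repeat both blots. For the human protein, it gives about 10 mg/L, against 1 mg/L or less with EDTA protection, though I'll have to measure the mouse yield myself.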